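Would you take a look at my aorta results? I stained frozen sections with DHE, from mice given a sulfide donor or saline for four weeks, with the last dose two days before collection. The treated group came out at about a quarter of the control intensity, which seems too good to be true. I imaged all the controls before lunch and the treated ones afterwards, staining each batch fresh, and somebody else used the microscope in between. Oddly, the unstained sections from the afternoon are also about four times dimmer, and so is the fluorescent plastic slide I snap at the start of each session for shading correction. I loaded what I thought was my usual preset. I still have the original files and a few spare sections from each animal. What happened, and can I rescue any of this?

The microscope almost certainly changed between sessions. Your treatment can't dim a plastic slide, so that fourfold drop could explain the whole apparent effect.

Most likely, a setting changed or the preset didn't restore everything. Compare the metadata from morning and afternoon files for exposure, gain, illumination power, binning, bit depth, objective and, on a confocal, pinhole. If those match, suspect something manual, such as a 25% neutral density filter or partly closed aperture diaphragm, and then the light source itself. Snap the plastic slide as you check each one to see what restores the morning brightness.

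For a provisional rescue, subtract the detector offset from the raw images, divide by that session's offset-corrected plastic slide image, then subtract the mean of the similarly corrected unstained sections. This assumes that nothing is saturated and that slide and tissue shared settings within each session. Expect the groups to come out roughly equal.

For publishable numbers, use your spares. Stain both groups together with one fresh DHE solution, then image them blinded and interleaved in one sitting, keeping the settings and time since staining constant. Include unstained sections for elastin autofluorescence, snap the plastic slide before and after, and average per mouse. If the groups match, remember that sampling two days after the last dose could miss a transient effect.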